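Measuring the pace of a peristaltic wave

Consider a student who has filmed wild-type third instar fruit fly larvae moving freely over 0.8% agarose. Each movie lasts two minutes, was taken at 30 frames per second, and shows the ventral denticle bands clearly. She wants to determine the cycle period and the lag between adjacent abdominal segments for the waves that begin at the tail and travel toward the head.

Select straight, uninterrupted runs of several cycles from the existing movies. Turns shorten one side of a segment more than the other, and pauses blur the rhythm, so this choice largely determines the quality of the estimate.

Such runs are scarce when the subject is backward crawling. Larvae rarely produce more than two backward waves in succession, and sustained bouts are induced by leaving a filament of dental floss tied around the thorax. Waves that pass from tail to head, however, drive forward crawling, which larvae perform readily on agarose. The student's untouched animals supply all the cycles she needs.

In every frame, measure segments A1–A7 as the distances between adjacent denticle bands. The dominant frequency f of the A7 trace gives the period, 1/f, which should be around one second. Next, compute the multitaper coherence of each segment with A7 at f and confirm that it is significant. Convert each unwrapped phase, in degrees, to a delay by dividing by 360f. Finally, fit a line to delay against segment number. The absolute slope is the lag per segment.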